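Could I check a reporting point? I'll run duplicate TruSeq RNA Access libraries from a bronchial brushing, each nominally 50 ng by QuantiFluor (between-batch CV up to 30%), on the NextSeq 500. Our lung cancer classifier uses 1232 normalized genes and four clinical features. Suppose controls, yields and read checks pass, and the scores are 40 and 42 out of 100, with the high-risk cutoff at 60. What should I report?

The 30% CV catches my eye first, because a nominal 50 ng could easily be about 35 to 65 ng, and occasionally further off. If both libraries came from one measurement, they would share that error, so their agreement alone wouldn't exclude it.

Could it carry this sample across the cutoff, though? Input mainly affects how many distinct molecules enter the library, and normalization removes differences in overall counts. To shift the score substantially, the input would have to be low enough for genes to drop out or for amplification to distort their proportions. Even 25 ng is above the roughly 10 ng this chemistry needs from good-quality RNA, and a severe shortfall should appear as poor yield or poor read metrics. Yours pass. Modest extra sampling noise also tends to average out across 1232 genes, and the clinical features don't depend on input at all.

Your duplicates differ by 2 points, and the higher is 18 below the cutoff. I can't see an input error of this size closing that gap, so I wouldn't requantify or rerun.

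I'd report: "Classifier score 41 out of 100 (mean of technical duplicates, 40 and 42), below the high-risk cutoff of 60. All quality controls passed." If your procedure designates one replicate as the reportable value, use that one, and the category is the same. Add the usual statement that a result below this cutoff does not exclude cancer.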